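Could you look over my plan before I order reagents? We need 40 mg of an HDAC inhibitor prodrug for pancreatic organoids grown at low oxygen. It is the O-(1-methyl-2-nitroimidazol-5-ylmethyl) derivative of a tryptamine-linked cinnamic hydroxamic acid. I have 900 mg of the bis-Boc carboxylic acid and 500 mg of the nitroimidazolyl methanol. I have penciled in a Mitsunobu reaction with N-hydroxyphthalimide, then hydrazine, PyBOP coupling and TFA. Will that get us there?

The hydroxylamine bearing this nitroimidazole is unstable, and your hydrazine step would produce exactly that compound. Even using it immediately may not help. Save your alcohol for making the chloride, and install the mask after the hydroxamic acid exists.

1. Activate your acid for an hour in dry THF with CDI (1.5 equivalents), add hydroxylamine hydrochloride (2 equivalents), and isolate after 18 hours.
2. Prepare the chloride with the precautions due a strong alkylating agent.
3. Keeping both Boc groups on, stir the hydroxamic acid with NaH for 20 minutes in dry DMF at −5 °C. Introduce the chloride and leave for 18 hours at room temperature. Try 1.0–1.1 equivalents of both. Never heat this or run it large, as it can run away.
4. Deprotect for an hour with TFA and triisopropylsilane in dichloromethane, and purify by reversed-phase HPLC.

Step 3 should deliver about 70–85% of the O-alkyl compound, and the whole sequence about a quarter of theory. Experience across scaffolds is thin, so rehearse on 25 mg. Before dosing organoids, require an O-bound methylene by carbon NMR, a negative ferric chloride test and an HPLC trace free of parent inhibitor.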